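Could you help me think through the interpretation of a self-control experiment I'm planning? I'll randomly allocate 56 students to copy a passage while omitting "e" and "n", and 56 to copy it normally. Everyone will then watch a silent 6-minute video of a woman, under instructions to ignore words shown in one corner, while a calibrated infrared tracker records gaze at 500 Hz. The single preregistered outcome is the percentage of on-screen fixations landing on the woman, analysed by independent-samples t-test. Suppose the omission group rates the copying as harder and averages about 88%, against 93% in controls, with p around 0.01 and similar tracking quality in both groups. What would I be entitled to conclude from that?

With means of 88% and 93%, scores will probably bunch near the ceiling, with a tail of more distractible students, so it is natural to ask whether the t-test can be trusted. What matters is whether the difference between means is approximately normally distributed. With 56 people per group it should be, and equal group sizes both protect against unequal variances and let similar skew largely cancel under the null. It would take much smaller or badly unbalanced groups for this to be a serious source of false positives. The ceiling is, if anything, likely to compress a real difference. Your preregistered test is fine.

You would be entitled to conclude that the letter-omission task reduced the share of on-screen fixations on the woman during the subsequent video, by about five percentage points. Random allocation supports the causal wording, the single preregistered outcome lets you take the p-value at face value, and similar tracking quality makes a measurement artefact unlikely. The difficulty ratings confirm that the manipulation was experienced as more demanding.

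Working backwards from your figures, the pooled standard deviation would be roughly 10 points, giving a standardised effect of about 0.5 and a 95% confidence interval of roughly 1 to 9 points. Put another way, fixations away from the woman rose from 7% to 12%. Report the interval, since the true effect could be anywhere from slight to substantial.

This is the result that an ego-depletion account predicts, and you can describe it as support for that prediction, although the design does not distinguish a depleted resource from, say, reduced willingness to keep making an effort. A fair summary would be: "Students assigned to a more demanding copying task subsequently kept their gaze on the target less consistently than controls."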